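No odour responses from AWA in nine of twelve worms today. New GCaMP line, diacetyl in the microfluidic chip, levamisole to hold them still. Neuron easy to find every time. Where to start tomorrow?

Start with odour delivery, since it is a common failure and the quickest to check. Put fluorescein in the odour line and confirm, with a worm loaded, that the stream reaches the nose and clears within a second. Look for bubbles, blocked channels and noses sitting too far back. If today's three responders were consecutive, suspect the flow or solutions.

Next, rule out weak odour and adaptation. Make diacetyl fresh in sealed glass at dilutions of one in a million and one in a hundred thousand. Rest young adults in buffer for five to ten minutes, keep them out of the odour stream while loading, and give 10 second pulses a minute apart under dim illumination.

Then test the line by alternating it with a proven AWA strain in the same chip. An easily found neuron may be overexpressing GCaMP or already full of calcium, as healthy AWA is usually fairly dim at rest. Check whether today's failures were the brightest cells. If only the new line fails, test its diacetyl chemotaxis and choose a dimmer line or reinject at a lower concentration.

If both strains fail despite good flow, omit levamisole and let the trap hold them, or reduce it to about 1 mM. Finish each worm with a one in ten thousand pulse to distinguish low sensitivity from no response.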